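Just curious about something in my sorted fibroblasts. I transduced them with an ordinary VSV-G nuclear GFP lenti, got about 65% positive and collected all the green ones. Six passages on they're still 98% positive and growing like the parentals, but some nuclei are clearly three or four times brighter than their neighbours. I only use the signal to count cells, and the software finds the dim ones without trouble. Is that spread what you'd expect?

Yes, that spread is just what you'd expect from a sorted lentiviral pool, and three or four times is fairly modest. Three things contribute:

1. Integration site matters. Each founder cell has the vector in a different place in the genome, and the surrounding chromatin can change expression severalfold.
2. Copy number varies. At 65% positive, the average is about one integration per cell, so a little over half of your green cells should have one copy, about 30% two, and the rest three or more. Collecting all the green ones kept that whole range.
3. Cell state adds a little. GFP accumulates in larger or more slowly dividing cells, and a compact nucleus looks brighter than a flat one holding the same amount.

With 98% still positive after six passages, normal growth and software that finds the dim nuclei, there's nothing to fix and no reason to sort again. Freeze a few vials at this passage, keep setting the exposure so that the dim nuclei are detected without the bright ones blooming into their neighbours, and carry on counting.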